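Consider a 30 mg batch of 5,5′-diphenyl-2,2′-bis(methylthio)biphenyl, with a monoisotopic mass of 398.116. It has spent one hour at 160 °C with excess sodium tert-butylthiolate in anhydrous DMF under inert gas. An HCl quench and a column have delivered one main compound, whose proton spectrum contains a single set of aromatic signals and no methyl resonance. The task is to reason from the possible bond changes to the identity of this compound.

Replacing two methyl groups with hydrogens removes C₂H₄, so the dithiol lies at M − 28.031, or 370.085. Oxidation removes two more hydrogens, placing the disulfide at M − 30.047, or 368.069.

Both calculations assume that the aryl–sulfur bonds survive. Hot thiolate can, however, convert this kind of biaryl mainly into a dibenzothiophene, plausibly because a new aromatic ring forms. Subtracting one sulfur, 31.972, from the disulfide gives M − 62.019, or 336.097.

Every route erases the methyl signal and preserves symmetry, so those observations cannot choose among them. The neutral masses can. It follows that you should measure accurate mass with soft ionization and settle the sulfur count before the oxidation state. Add sulfur analysis if fragmentation is possible.

Geometry supplies an earlier clue. The dithiol and disulfide are twisted, whereas planar dibenzothiophene holds the protons ortho to the biaryl bond in a deshielded bay. Look well downfield for a signal split by about 2 Hz or less.

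The closure's mechanism and scope remain unestablished, so treat it as the leading candidate until measured.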